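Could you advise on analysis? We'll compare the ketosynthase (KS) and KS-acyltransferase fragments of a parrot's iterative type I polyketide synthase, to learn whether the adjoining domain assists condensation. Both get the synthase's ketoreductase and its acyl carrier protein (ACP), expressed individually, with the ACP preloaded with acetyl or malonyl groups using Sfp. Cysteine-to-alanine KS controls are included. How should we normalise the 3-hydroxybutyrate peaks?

Contaminating host synthases would be most people's concern, but your cysteine mutants cover that.

What catches my eye is that both arms rely on a normally attached partner working loose. Components deprived of their neighbours often underperform. A shortened enzyme, for example, can be inactive when mixed with its partner yet active when made alongside it, probably because it escapes aggregation.

Your ACP could be fully loaded yet give no product with either active fragment, probably because it lacks its tether. You would be normalising noise.

Before settling the analysis, include *E. coli* ACP, a naturally stand-alone carrier, in the first run. Preload it identically, match both carriers at 100 µM, and verify loading and KS priming by mass spectrometry. Compare product per mole of KS only within one productive carrier. If neither works, suspect the KS fragments also and try intact enzyme.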